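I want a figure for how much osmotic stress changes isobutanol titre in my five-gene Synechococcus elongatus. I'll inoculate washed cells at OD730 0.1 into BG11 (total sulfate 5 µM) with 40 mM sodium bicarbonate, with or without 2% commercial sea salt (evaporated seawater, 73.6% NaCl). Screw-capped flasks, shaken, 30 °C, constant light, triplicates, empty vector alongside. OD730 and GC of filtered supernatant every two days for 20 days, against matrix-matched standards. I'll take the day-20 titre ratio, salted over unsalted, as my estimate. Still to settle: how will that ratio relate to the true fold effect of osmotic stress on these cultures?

Let's list what the salted flasks get besides osmotic pressure. About a quarter of the sea salt isn't NaCl, and that could matter if it supplies something the controls lack. Evaporated seawater is roughly 8% sulfate by mass, so 20 g/L adds about 16 mM. Our base medium has 5 µM, against about 300 µM in standard BG11.

Is 5 µM enough? It gives us 0.16 mg of sulfur per litre. At roughly 0.5% sulfur in dry biomass, that supports about 30 mg/L of new cells, similar to our inoculum. Washing removes carryover, so the unsalted cultures get perhaps one or two doublings before they starve, degrade their phycobilisomes and lose photosynthetic capacity. The salted cultures have ample sulfur, and 40 mM bicarbonate could support roughly 1 g/L of biomass.

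Could starvation instead divert carbon into isobutanol? It might briefly raise output per cell, but it is unlikely to compensate over 20 days for many times fewer cells with declining enzyme synthesis. Nor does the difference cancel elsewhere. Matrix-matched standards correct for salt effects on the GC, and the empty vector reveals background production, but neither feeds the starved controls. Dividing by OD still compares starved cells with fed ones.

So we should expect the day-20 ratio to overstate the fold effect of osmotic stress, probably severalfold, and it could show a gain even if the stress actually lowers production. The warning sign would be unsalted flasks of both strains stalling and yellowing within days. To get the figure we want, let's restore sulfate to at least 300 µM in every flask and impose the stress with pure NaCl, at roughly 0.3 M to match the sea salt's osmolality. An osmotically matched, non-metabolised solute would then help us separate osmotic effects from sodium effects.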